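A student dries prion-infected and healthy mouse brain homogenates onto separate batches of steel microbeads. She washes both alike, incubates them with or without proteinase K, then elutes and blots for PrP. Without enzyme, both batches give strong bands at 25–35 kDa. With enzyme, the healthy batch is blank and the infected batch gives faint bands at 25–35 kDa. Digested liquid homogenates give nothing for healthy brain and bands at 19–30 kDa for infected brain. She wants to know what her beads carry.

**1. Do the infected beads carry resistant PrP?**

Yes, they do. Both batches began with PrP, both healthy samples cleared, infected homogenate gave its normal core, and infected beads kept signal. Those four observations are the test. PrP digested while dried onto steel can survive at its original position, so demanding the familiar 6–8 kDa downshift would give a false negative.

**2. Which result best argues against failed digestion?**

The healthy beads went from strong to blank, showing that the enzyme destroys normal PrP even on steel. Liquid controls alone could not show this. Had the healthy beads kept signal, she would have needed to titrate the enzyme until they cleared before interpreting the infected batch.

**3. How should she score the same faint bands after a cleaning cycle?**

She should record residual contamination and compare it with water-treated and sodium hydroxide-treated beads, without imposing a fixed intensity ratio. Evidence for the unshifted pattern covers few conditions, so she should recheck it with the full controls whenever the strain, surface or digestion changes.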